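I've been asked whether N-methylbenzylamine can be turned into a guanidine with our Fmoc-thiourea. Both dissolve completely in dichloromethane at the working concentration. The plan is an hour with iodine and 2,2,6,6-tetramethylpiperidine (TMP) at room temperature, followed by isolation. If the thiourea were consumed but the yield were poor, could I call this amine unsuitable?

Solubility would be most people's first suspect, but everything dissolves.

What bothers me is judging one candidate while another is eligible for the same prize. A loser can look incapable when it was merely displaced. In peptide database searches, wrong sequences of the same mass can win a true peptide's spectra, making it seem absent. Here the prize is the carbodiimide, and TMP is a second secondary amine. So I couldn't condemn my substrate.

With a morpholino NH, TMP traps that intermediate despite its hindrance, and its adducts dominate the side products. To see whether that extends to my amine, I'll look for a neutral mass of thiourea plus 107.16 Da. Before giving any verdict, I'll also repeat with tertiary N-ethylmorpholine, whose large excess raises morpholino yields and preserves Fmoc. I'll start at 10–20 equivalents and add the thiourea last.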